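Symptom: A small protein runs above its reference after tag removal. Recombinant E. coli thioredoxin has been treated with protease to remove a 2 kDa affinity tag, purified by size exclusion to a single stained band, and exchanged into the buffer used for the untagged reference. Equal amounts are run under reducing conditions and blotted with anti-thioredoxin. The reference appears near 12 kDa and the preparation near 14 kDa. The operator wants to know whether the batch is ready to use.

Likely cause: The tag is still attached. Hold the batch and treat the size difference as real.

Reasoning: A small protein can sometimes run high simply because it is loaded in whole-cell lysate while its reference is pure. Such samples should be judged against reference protein mixed into a lysate lacking the target. Here, however, both proteins are purified, equally loaded and in the same buffer. There is no lysate to account for the gap, so the ordinary side-by-side reading applies. The extra mass also fits the tag.

Action: Run the preparation beside the reference and a retained sample of uncut protein, and probe with an antibody against the tag. A tag signal at the uncut position confirms failed cleavage. Check that the protease is active, that the digestion buffer suits it and that the construct carries the correct cleavage site. Repeat the digestion with fresh enzyme and repurify. Accept the batch when it aligns with the untagged reference and the tag signal is gone. If no tag is detected, check the intact mass by mass spectrometry.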